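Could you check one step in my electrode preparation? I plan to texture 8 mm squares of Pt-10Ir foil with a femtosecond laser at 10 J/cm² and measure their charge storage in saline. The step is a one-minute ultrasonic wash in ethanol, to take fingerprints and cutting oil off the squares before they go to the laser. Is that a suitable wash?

Yes, it is. Sonication causes trouble once Pt-10Ir carries laser texture: after texturing near 10 J/cm², a minute in ethanol breaks away fragments up to about 10 µm long, and a CO₂-snow jet is the better cleaner. Your wash comes before lasing, when the squares are blank foil with no fragile features or laser deposit to lose. Cover them with fresh ethanol, sonicate for the minute you planned, let them dry, and mount them on the stage with clean tweezers.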